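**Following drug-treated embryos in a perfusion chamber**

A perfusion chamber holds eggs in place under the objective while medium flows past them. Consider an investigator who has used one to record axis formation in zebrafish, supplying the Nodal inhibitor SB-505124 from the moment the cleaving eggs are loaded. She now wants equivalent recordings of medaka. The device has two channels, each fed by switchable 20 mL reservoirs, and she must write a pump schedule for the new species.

The schedule must begin with a drug-free period. Cleaving zebrafish tolerate SB-505124, whereas medaka that meet it before the blastula stage tend to disintegrate, for reasons not understood. Reusing the zebrafish program therefore risks destroying the specimens.

Fit clean tubing, load the eggs in their chorions, and perfuse plain medium at 28 °C. Switch reservoirs only when inspection confirms stages 10–11, usually 6–8 hours after fertilization. Exclude lagging eggs, since delaying until gastrulation allows Nodal to act. Then supply 7.5 µM inhibitor continuously (15 µL of 10 mM stock per 20 mL), with solvent alone in the second channel. Photograph at 5-minute intervals until about 45 hours after fertilization.

By late segmentation, successful treatment becomes apparent in intact embryos with missing somites, severe central nervous system defects and frequently cyclopia. Disintegration is recorded as a separate outcome.

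The evidence for this regimen is narrow and comes from multiwell plates. It should be verified under flow by varying both switching stage and concentration, with survival and phenotype assessed independently.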